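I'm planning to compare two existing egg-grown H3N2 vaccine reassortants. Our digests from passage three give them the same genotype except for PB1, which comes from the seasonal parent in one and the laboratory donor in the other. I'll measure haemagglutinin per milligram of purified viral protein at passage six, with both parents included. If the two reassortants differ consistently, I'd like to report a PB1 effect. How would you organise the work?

Start by sequencing the passage-six material that you assay. Your pair may differ in more than PB1 origin, because nearly all egg-grown vaccine reassortants carry amino acid differences from their parents. Digest-typed stocks also occasionally show both parents' versions of a segment on Sanger sequencing, and PB1 in H3N2 is a place where this happens. Replicate antigen assays would reproduce the effect of either just as faithfully as a true PB1 effect.

Cover all eight segments of both reassortants and of the parental stocks in your own freezer. Record the amino acid changes, then open the chromatograms at every position where the parents differ. Two alleles at several positions along one segment mean a mixed sample.

If you find that, extract RNA afresh and resequence with a no-template control. A signal that disappears points to handling. If it remains, the first thing to try is plaque purification, after which you should genotype several subclones and measure their antigen content.

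If the traces look clean, sequence known mixtures of the parents to find the smallest minority you can detect. Provided your readout is additive and on a linear scale, the hidden fraction needed to explain it is f = (observed − A)/(B − A), where A belongs to the assigned parent and B to the other. A reading one tenth of the way from A to B would need a fraction of 0.1, which an assay with a limit of 0.2 could miss. Rule out mixture only when f is clearly above your limit, and don't extend this to growth assays where a minority can take over.

Finally, obtain independently derived reassortants with each PB1, since subclones retain their founder's mutations. Sequence them too, as separate crosses often share changes. Report a PB1 effect if antigen content follows PB1 across these verified clones and no accompanying mutation explains it. Otherwise, report a difference between the two stocks.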